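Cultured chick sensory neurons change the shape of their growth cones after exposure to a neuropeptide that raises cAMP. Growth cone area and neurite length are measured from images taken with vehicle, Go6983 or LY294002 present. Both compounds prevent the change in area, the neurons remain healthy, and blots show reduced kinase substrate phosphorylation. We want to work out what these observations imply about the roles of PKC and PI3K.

An inhibitor experiment records the combined effect of a drug on everything it touches. As a simple model, write the remaining response as R = K^a × C^b. Here K and C are the fractions of kinase and off-target activity remaining, and each exponent is 1 if that protein is required and 0 otherwise.

A blot shows that K is small, and imaging shows that R is small. Yet a = 0 fits perfectly well if C is also small and b = 1. Replication only sharpens R, and viability only excludes cell death. Because Go6983 and LY294002 both reportedly affect L-type calcium channels, one C could explain both hits. The design follows from needing to vary K and C separately.

1. Identify candidates for C by comparing off-target lists at the working concentrations. This channel qualifies only if it is functional in these neurons.
2. Lower K by different chemistry, using wortmannin at up to 1 µM and an unrelated PKC inhibitor. This is the most informative step, so drop a pathway before dropping its second inhibitor.
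3. Lower C directly with nifedipine and, separately, diltiazem.
4. Titrate each drug with and without peptide. If K falls at much lower doses than R, suspect another target.
5. Apply activators alone, including PMA for PKC and forskolin or 8-bromo-cAMP for the canonical route. These test sufficiency, and PMA misses atypical PKCs.
6. Verify that K stayed low whenever R stayed high. Replenish wortmannin, which decays, and measure phospho-Akt.
7. Evaluate area, length and any gene responses separately, because each may have different exponents.

Infer a requirement only when independent perturbations agree. Low K with intact R makes the original hit probably off-target, while a lone drug establishes only drug sensitivity.

The same algebra applies to channel blockers, which gain targets at high doses. Keep b provisional until you have knocked down the channel and measured whether the kinase inhibitors reduce calcium entry.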